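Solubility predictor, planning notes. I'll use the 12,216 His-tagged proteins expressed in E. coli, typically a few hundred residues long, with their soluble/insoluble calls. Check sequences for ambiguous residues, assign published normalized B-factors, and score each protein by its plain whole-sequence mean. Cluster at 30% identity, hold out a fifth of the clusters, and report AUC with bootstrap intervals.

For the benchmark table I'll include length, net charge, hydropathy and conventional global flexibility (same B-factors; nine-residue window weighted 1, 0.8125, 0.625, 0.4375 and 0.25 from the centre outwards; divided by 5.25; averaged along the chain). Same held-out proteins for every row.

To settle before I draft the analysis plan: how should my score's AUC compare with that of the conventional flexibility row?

The sliding window was designed to produce local flexibility profiles, where a residue's neighbours help to locate mobile segments. The possible concern is that dropping it discards neighbour information and changes how proteins rank. Whether that happens depends on how much of the information survives averaging along the chain.

The nine weights sum to 1 + 2 × (0.8125 + 0.625 + 0.4375 + 0.25), which is 5.25, exactly the divisor. As the window slides, every interior residue occupies each of the nine positions once, so its total contribution is simply its own B-factor. This holds whatever its neighbours are, because the operation is linear and both scores use the same values. Conventional global flexibility is therefore the plain mean, apart from reduced weights on the first and last eight residues.

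The equivalence relies on chains being long relative to the window. It could fail for short peptides, but in a 300-residue protein only 16 residues are affected, and the lost weight amounts to eight residues, or under 3% of the chain. As a rough estimate, the two scores should correlate at 0.98 or higher. A terminal His tag is downweighted by the window, but a shared tag adds only a small, mildly length-dependent offset. These end effects will mostly swap proteins whose scores were already close, with little net effect on AUC.

The two AUCs should be practically identical, probably differing by a few thousandths and unlikely to differ by much more than 0.01. The analysis plan should state this as an algebraic expectation and report the paired difference on the held-out clusters. The conventional row is a useful consistency check, and the plain mean can be presented as a simpler calculation of essentially the same predictor. A substantial gap should prompt a check of the code and the handling of termini.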